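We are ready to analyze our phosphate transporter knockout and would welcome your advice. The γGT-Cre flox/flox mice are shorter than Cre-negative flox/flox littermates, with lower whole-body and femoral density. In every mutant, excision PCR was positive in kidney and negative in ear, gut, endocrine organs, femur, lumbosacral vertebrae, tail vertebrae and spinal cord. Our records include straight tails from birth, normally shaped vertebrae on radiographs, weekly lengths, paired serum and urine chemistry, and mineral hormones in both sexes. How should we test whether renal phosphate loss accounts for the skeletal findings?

You can use a conventional littermate comparison and keep body length and whole-body density as your main outcomes. Those measures become suspect when γGT-Cre recombines in the spine, which a negative femur alone cannot exclude. Your vertebrae and cord were tested directly and were negative, and the tails and radiographs agree. No further spinal work is needed.

1. Assemble one record per mouse with genotype, sex, litter, age and all measurements. Apply the same exclusion rules to both genotypes.
2. Establish the renal defect. Calculate fractional phosphate excretion as (urine phosphate × serum creatinine)/(serum phosphate × urine creatinine), with matching units. High excretion despite low serum phosphate indicates renal wasting.
3. Model final body length and whole-body density separately, with genotype and sex as fixed effects and litter as a random effect. Add age if it varies, and report genotype differences with 95% confidence intervals.
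4. Analyze weekly lengths with a genotype-by-age term and a random effect for mouse. This shows when the growth curves separate.
5. Fit the model from step 3 to femoral density. Include bone area and mineral content in the results, because DXA density partly reflects bone size. Treat adjustment for body weight as secondary, since weight may itself respond to the knockout.
6. Compare calcium, PTH, FGF23 and calcitriol. A primary tubular phosphate leak typically lowers FGF23 and raises calcitriol, so see whether your hormones fit that pattern.
7. Plot individual animals, examine model residuals, and name all the tissues tested for excision in your methods.

If the chemistry confirms wasting and the skeletal differences hold, report a systemic skeletal effect of the renal deletion, consistent with phosphate loss. To claim that phosphate accounts for the entire effect, you would also need to show that restoring it corrects the phenotype.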